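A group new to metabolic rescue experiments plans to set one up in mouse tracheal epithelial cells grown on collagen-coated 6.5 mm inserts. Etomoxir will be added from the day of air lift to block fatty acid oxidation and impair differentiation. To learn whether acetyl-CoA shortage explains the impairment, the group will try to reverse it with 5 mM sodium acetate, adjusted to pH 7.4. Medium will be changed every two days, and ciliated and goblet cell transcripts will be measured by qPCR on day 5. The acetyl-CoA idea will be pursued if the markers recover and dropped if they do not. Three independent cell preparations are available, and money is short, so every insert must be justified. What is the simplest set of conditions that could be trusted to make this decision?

The obvious design is vehicle, etomoxir, and etomoxir plus acetate, so consider how that could mislead you.

Acetate brings sodium with it, but 5 mM adds little to medium already containing roughly 150 mM, and you have matched the pH. A sodium chloride arm does not earn its inserts. Acetate is also unlikely to run out with feeding every two days.

Acetate could, however, raise these transcripts whether or not fatty acid oxidation is blocked, for example through histone acetylation. That would resemble rescue. It could also impair differentiation and conceal a rescue. Nothing in your plan excludes either effect, so acetate alone is necessary.

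Day 5 is early for mature cells, but Foxj1 should be rising. Goblet transcripts may be low, and your vehicle and etomoxir arms will show which markers have a deficit to reverse.

The harder problem is that acetate might be usable in control cells but not in treated ones. It needs free coenzyme A, which high etomoxir concentrations can sequester while also inhibiting respiratory complex I. Rescue could then fail even if acetyl-CoA were short.

I would run vehicle, acetate alone, etomoxir alone, and both together, with equal solvent throughout. Four conditions × three preparations, at one insert each, makes 12 inserts. Compare ΔCt values within each preparation. Pursue the idea if, in all three, acetate moves the suppressed markers substantially toward vehicle and raises them more with etomoxir than without it. Otherwise set it aside, provided etomoxir produced a clear deficit and acetate alone was harmless.

As a precaution, use the lowest etomoxir dose that blocks oxidation, ideally in the low micromolar range. I am fairly confident this will reveal a large rescue, though it may miss a partial one, and failure would justify your spending decision without disproving the mechanism.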